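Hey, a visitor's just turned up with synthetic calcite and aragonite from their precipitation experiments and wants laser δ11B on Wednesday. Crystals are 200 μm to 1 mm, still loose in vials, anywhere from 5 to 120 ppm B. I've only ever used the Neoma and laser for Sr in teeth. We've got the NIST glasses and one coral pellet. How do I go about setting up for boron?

Start with the mounts so the resin cures in time. Set several crystals per experiment in epoxy, grouped by size, polish to 1 μm, and sonicate in ultrapure water, avoiding borosilicate. Save some for solution analysis, and ask whether the experiments used isotopically spiked boron, which could contaminate your system.

Put masses 10 and 11 on Faradays at low resolution, using 10¹³ Ω amplifiers if available and within range. Try 80 μm, 10 Hz and 4 to 6 J/cm², with brief pre-ablation, 30 seconds of background and 40 to 60 of ablation. Bracket every five or so spots with NIST 612 and run the coral as an unknown.

Keep laser settings identical on glass, crystals and pellet, even though the pellet ablates faster. Enlarging spots only for low boron crystals can bias δ11B, probably upwards if yours is an MS/MS with a nanosecond laser. Pool more spots instead, or enlarge the glass spots too and recheck the coral. Expect roughly 0.5 to 1‰ per spot on rich crystals, and possibly several per mil at 5 ppm.

Before Wednesday, tune the gas for a stable ratio on glass, check that the coral matches its solution value, and scan around mass 10 while ablating it. An MS/MS prefilter should remove the scattered Ca background. Without one, low boron crystals can read several per mil light, so borrow carbonate standards spanning their B/Ca, or treat results as provisional until anchored by solution analysis.

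Ablate the epoxy once, too, so you recognise drilling through a crystal.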